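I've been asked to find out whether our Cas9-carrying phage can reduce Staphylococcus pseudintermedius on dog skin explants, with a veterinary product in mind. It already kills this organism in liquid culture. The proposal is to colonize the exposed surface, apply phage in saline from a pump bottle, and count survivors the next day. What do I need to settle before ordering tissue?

The vehicle comes first. Against S. aureus on mouse skin, Cas9 phage sprayed in plain liquid doesn't measurably lower counts even at an MOI of 500, whereas an equal dose swabbed on in hydrogel does. I don't know that dog skin and this species will behave alike, but I can't take saline on trust, and gel is cheap. I'll stir 500 particles per CFU into hydrogel, swab it on, and compare 24-hour counts with non-targeting phage in that gel before considering a higher dose or a new guide.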